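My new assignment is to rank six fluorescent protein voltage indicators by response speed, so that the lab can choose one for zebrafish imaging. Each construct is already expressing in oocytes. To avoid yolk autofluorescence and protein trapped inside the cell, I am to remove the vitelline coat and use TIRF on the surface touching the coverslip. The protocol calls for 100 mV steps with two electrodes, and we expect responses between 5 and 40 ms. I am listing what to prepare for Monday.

I should lay these oocytes on a cushion of high-molecular-weight polyethylenimine. It keeps a conducting layer of saline beneath the membrane while leaving the indicators close enough for evanescent excitation. On plain glass the footprint would seal down and might take around 10 ms to charge. My quickest candidates would then look alike, with nothing amiss in the electrode trace.

My instinct is to reach for BSA and avoid anything cationic. That instinct concerns stickiness, though, and charging time varies inversely with gap height. A few nanometres of protein would buy me little.

So I will dissolve the 750 kDa polymer at about 8.6 mg/mL in pH 7.4 saline and leave it on freshly cleaned coverslips for 30 minutes. After plenty of saline washes, each chamber stays full until its peeled oocyte goes in.

I cannot assume a particular cushion thickness or clamp speed. I will first image di-8-ANEPPS in separate oocytes on treated and untreated glass. Unless charging is several times faster than 5 ms, I must adjust the coating or reduce the contact area. The fastest indicators will also need cut-open fluorimetry.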